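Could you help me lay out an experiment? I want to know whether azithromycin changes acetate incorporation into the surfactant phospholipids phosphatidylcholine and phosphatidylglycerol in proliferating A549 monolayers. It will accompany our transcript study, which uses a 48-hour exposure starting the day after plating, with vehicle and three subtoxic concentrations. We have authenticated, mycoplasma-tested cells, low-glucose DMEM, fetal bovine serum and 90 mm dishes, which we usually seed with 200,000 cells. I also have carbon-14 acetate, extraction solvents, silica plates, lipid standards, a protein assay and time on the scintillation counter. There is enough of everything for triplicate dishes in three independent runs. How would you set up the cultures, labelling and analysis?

Your usual seeding should suit this experiment. Confluence could alter lipid synthesis, but 200,000 cells in a 90 mm dish is only about 3,500 per square centimetre. With roughly daily doubling, you should have one to two million at harvest, still comfortably subconfluent. That few cells are also unlikely to exhaust the glucose in 10 mL of medium, so I see no need to refeed.

Azithromycin can slow lysosomal phospholipid breakdown, so labelling throughout the exposure would risk confusing synthesis with retention. An ordinary short terminal pulse largely avoids that. Modest growth differences are covered by normalizing to protein, and serum lipids will be the same in every arm. Phosphatidylglycerol will probably be much the weaker signal, though I expect a whole dish to give enough counts.

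Seed twelve dishes per run, using the same medium and serum as the transcript study. The next day, add vehicle or one of the three concentrations in triplicate, with equal solvent throughout. At 44 hours, add carbon-14 acetate at about 1 µCi/mL directly to the existing medium. At 48 hours, wash with cold saline, scrape, reserve an aliquot for protein, and extract the rest with chloroform and methanol. Separate the lipids on silica with chloroform, methanol and acetic acid at about 65:25:10, using your standards to locate phosphatidylcholine and distinguish phosphatidylglycerol from neighbouring bands. Scrape and count both, and express them as background-subtracted, quench-corrected disintegrations per minute per milligram of protein. Average the triplicates, compare concentrations with vehicle using the three runs as blocks, and report the result as acetate incorporation into cellular phospholipid over the final four hours.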